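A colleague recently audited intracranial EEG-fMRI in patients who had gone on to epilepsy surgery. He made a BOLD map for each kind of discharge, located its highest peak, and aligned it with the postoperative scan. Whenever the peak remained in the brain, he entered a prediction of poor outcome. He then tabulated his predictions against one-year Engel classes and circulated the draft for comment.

The draft combines cases that mean different things. Leaving every significant cluster behind suggests failure, whereas removing a weaker one is often followed by good outcome. Signal loss around electrodes may disguise the real focus as a minor cluster, so his rule is too gloomy.

He should threshold positive responses at z > 3.1 and cluster P < 0.01, keeping maps whose two highest cluster peaks meet 0.0813·z1 + 0.6135·(z1 − z2) > 1. His Fisher's exact test of Engel I–II against III–IV should then compare just two groups: maps with the maximum inside the cavity, and maps with no significant cluster resected.

Two other groups belong in separate rows marked indeterminate. In one, the peak is outside but within 2 cm and its cluster overlaps the cavity. In the other, only a lesser cluster was removed.

This advice rests on little data, and laboratories disagree. He should check it by pooling as a sensitivity analysis, shifting the threshold, and looking for electrodes near the resected secondary clusters.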